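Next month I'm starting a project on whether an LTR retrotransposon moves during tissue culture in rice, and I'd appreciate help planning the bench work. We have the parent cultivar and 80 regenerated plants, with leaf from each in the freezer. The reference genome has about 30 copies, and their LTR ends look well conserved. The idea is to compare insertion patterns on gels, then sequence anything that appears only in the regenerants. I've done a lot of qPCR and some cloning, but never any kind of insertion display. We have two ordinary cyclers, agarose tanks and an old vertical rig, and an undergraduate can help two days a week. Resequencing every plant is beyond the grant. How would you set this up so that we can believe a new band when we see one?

I'd use adapter-ligation display (S-SAP), and believe a band only after junction PCR confirms it.

- Digest 250 ng DNA with MseI, ligate adapters, and run nested PCR with outward LTR primers. Choose primers with no site before the LTR end, and use a second enzyme to catch misses.
- Resolve on silver-stained 6% polyacrylamide, adding a selective base if crowded. Expect a shared internal band from the other LTR.
- Pilot duplicate parent extractions, six regenerants and water before your undergraduate scales up.
- Also consider ligation-free palindromic sequence-targeted PCR on agarose. After linear LTR amplification, allow the degenerate primer only one to three permissive cycles. Bands should be junctions, probably because background needs it to prime twice. Check it in rice with single-primer controls.
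- Repeat candidates from fresh extractions, sequence them, then test parent and regenerant with flank and LTR primers. Look for a target-site duplication.

Include several parent plants if possible to expose existing variation, and keep reamplification away from setup. Copy-number qPCR is useful only for large gains.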